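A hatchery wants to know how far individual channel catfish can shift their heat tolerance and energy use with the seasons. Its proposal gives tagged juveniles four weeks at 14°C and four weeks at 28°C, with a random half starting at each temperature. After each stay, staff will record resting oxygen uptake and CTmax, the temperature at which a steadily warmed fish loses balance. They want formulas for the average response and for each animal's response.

Test every catfish cold first, then after about four weeks warm, keeping constant-temperature controls for time and retesting effects. The reason follows from what each reading contains.

Let C and W be a fish's CTmax values without carryover, and let D = W − C. Suppose warm history adds h to a later cold reading, while cold history adds nothing to a warm one. Then:

- Cold-first fish give W − C = D.
- Warm-first fish give W − (C + h) = D − h.
- An equal mixture has bias −h/2 and extra variance h²/4.

With h around 1°C, the mean falls by half a degree, and the extra variance can rival real individual differences. Likewise, if warm history multiplies cold metabolism by k < 1, log2(warm/cold) rises by −log2(k).

This asymmetry is known from killifish, with time effects not excluded. The remedies are untested, and checking h in catfish requires both orders.

If you use both, first shrink h. Allow six to eight weeks for the warm-to-cold leg, checking for a plateau with fresh, history-matched spares each time. Measure metabolism before CTmax and minimize early warm trials. Have some warm-first fish skip that trial to separate hardening from slow acclimation.

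Next, estimate h. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism and including replicated tanks. Temperature and order determine period, so leave period out. Fit individual slopes only with replicates. Obtain order contrasts and confidence intervals at each temperature. If only the cold contrast shows a gap, estimate the mean response from period one, where h cannot enter.

Then compare CTmax differences and mass-corrected log2 ratios within orders, where a shared h cancels, and check that both groups support your conclusions.

Finally, allow unequal variances where needed. For independent readings, Cov(D, C) = −Var(C), giving R² = Var(C)/[Var(C) + Var(W)] without any biological trade-off.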